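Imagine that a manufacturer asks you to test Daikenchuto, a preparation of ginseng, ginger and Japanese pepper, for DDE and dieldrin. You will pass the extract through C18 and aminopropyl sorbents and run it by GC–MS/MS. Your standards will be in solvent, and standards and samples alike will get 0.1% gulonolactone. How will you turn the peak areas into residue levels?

Some of you will hesitate over those solvent standards, and you have a reason. With this preparation, this cleanup and this protectant, paraoxon-methyl and fenchlorphos oxon come out at around half of what is really there. If they were on the request, you would compare spiked extract with spiked solvent and verify a different calibration for whichever read low.

But look at what the manufacturer wants: DDE and dieldrin. These are stable organochlorines. In this method their matrix effects are small, and so are their losses during preparation. Neither has an oxon that must be counted toward its limit. The low response belongs to particular analytes, so sharing an extract with those analytes is no reason to change the calibration.

So you do the ordinary thing. Run your solvent standards with protectant, fit the curve and read off each extract concentration. Multiply by the final volume and any dilution factor, and divide by the sample mass represented. With your routine blanks and recovery controls in order, report both residues from the solvent curve.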